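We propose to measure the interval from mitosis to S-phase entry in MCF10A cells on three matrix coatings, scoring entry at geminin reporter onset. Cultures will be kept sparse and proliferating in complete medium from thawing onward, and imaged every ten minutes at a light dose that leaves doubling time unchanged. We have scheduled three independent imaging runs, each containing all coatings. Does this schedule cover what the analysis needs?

Phototoxicity is the obvious objection, but the unchanged doubling time answers it. I looked harder at the use of one event to date another, since a timing convention can mislead when exported beyond the population that established it. That happens with this reporter in MCF10A released from mitogen starvation: detectable EdU trails onset by about an hour in the first cycle, so entry is called early unless an offset is added.

Your cultures, however, proliferate in complete medium throughout. They are the very class of cells in which onset and replication roughly coincide, and adding an hour would introduce an error. Keep the three runs as scheduled. Use one onset detector for all coatings, subtract each cell's time of mitosis from its onset time, and compare coatings with the run as the unit of replication.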